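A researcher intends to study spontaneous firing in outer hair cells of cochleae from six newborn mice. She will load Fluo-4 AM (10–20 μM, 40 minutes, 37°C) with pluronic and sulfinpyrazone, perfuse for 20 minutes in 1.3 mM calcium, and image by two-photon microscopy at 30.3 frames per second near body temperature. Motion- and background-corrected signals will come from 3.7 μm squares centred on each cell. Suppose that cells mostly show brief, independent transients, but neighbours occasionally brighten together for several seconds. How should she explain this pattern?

Let's begin with what makes a square brighten. Fluo-4 reports free calcium, so we have to ask whether calcium could rise without spikes. Newborn outer hair cells fire calcium-dependent action potentials, and near body temperature in 1.3 mM calcium they are in suitable conditions to do so. Store release or receptor-mediated entry could contribute, but would have to generate most of the brief, cell-specific events to overturn our reading. Firing is the likelier source. With 33 ms frames and slower calcium clearance, we should treat each transient as a spike or burst, without counting individual spikes.

Now suppose that the hair cells were never coordinated. Could neighbours still brighten together? Supporting cells also take up dye and produce slow calcium waves, so their light might leak into our squares, particularly if the tissue shifts. However, a 3.7 μm square fits inside a cell body roughly 6–8 μm wide, two-photon excitation limits the depth sampled, and motion and background are corrected. Leakage is unlikely to dominate at a plane through the cell bodies. If it did, we would see equal or stronger brightening between the cells, whereas a real response should follow their outlines.

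That leaves us looking for a shared, local input lasting seconds. Supporting cells in the neonatal cochlea spontaneously release ATP during calcium waves. ATP can depolarise nearby outer hair cells through purinergic receptors, increasing their firing together, with successive transients merging into a prolonged glow. Some calcium may also enter through the receptors themselves.

She should interpret the pattern as intrinsic, independent firing that is occasionally synchronised by supporting-cell activity, most likely through ATP. It does not require direct coupling between hair cells or spike-for-spike synchrony. Group events should coincide with nearby waves, and purinergic blockade should reduce them while largely sparing the independent transients, which should disappear in calcium-free solution.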